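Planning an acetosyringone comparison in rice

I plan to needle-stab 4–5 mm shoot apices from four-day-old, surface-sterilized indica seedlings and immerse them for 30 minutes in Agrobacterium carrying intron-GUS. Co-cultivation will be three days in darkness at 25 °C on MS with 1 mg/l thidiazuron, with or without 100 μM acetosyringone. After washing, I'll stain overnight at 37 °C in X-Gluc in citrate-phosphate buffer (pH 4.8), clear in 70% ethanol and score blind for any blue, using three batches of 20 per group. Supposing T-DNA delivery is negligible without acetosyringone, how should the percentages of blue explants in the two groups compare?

X-Gluc turns blue when a β-glucuronidase cleaves it and the released indoxyl oxidises to an insoluble indigo dye. Any β-glucuronidase can do this. The reporter enzyme comes from E. coli and works best near neutral pH, whereas plants, including rice, have their own glucuronidase, which is most active at roughly pH 4 to 5 and is common in young, growing tissue. The standard stain is specific largely because it is run at pH 7, where the plant enzyme does very little. The intron prevents Agrobacterium from making functional GUS, but has no effect on the rice enzyme.

Could that native activity be enough to matter here? Your buffer, at pH 4.8, is close to its optimum and is unfavourable for the reporter. The tissue is young, the wounds let substrate in, and an overnight incubation allows even modest activity to build up visible colour. Both groups share this background, but it cannot simply be subtracted when the score is "any blue", because an explant that is already positive counts the same whether or not it also received T-DNA.

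**Expect similar, probably high, percentages of blue explants in both groups, even if delivery without acetosyringone is negligible.** The acetosyringone group might score slightly higher, but the true difference would be largely or entirely hidden, and you could wrongly conclude that acetosyringone is unnecessary.

Stain instead in 50 to 100 mM sodium phosphate at pH 7.0, adding about 20% methanol if background persists. Include wounded explants cultured identically without Agrobacterium, and check that they stay unstained. Under those conditions, your supposition predicts almost no blue explants without acetosyringone and a clearly higher percentage with it.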